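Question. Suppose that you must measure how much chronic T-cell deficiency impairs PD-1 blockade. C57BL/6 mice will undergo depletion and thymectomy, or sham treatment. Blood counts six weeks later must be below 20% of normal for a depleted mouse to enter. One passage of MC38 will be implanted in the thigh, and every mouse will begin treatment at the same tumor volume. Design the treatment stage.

Model answer. Tumors might grow faster in deficient hosts, but enrollment by volume already prevents unequal burdens at the first dose.

The unsettled matter is the severity of the challenge on which the groups will be compared. A shortage affects an outcome only when the scarce resource limits it. When demand is low, everyone has enough, and when some other barrier blocks success, having more is no help.

In this experiment the resource is T cells. A barely palpable MC38 tumor can respond with only a remnant of them, while an advanced one may resist blockade even with a full supply. Perfectly matched groups could thus yield an impairment near zero at either extreme.

Begin with a pilot of anti-PD-1 alone against isotype, covering several volumes including 100–200 mm³, because reports conflict on whether normal mice respond at that size. Include depleted mice, since a sham response cannot show whether the hosts will differ.

If no volume distinguishes them, randomize each host to anti-PD-1 or isotype at 100–150 mm³. That day, give all mice 12 Gy to the tumor with the body shielded, plus cisplatin at 4 mg/kg intraperitoneally. Give the antibodies at 10 mg/kg on days 2, 5 and 8. This can produce a benefit confined to shams, probably because released antigen makes T-cell expansion in draining nodes the limiting step. The evidence is thin, so first verify that your shams gain from the antibody under this regimen. Then test the host × treatment × time interaction on log volume in a mixed model, and report every setting tried.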